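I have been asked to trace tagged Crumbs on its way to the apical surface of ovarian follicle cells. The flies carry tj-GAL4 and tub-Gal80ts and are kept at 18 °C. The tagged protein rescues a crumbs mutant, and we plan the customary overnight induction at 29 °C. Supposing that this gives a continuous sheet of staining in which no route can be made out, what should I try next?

The obvious worry is that the tag misdirects the protein, but the rescue makes that an unlikely explanation.

What interests me more is that the induction time was chosen to get a whole tissue bright. When many cells are freed from a repressor, they probably do not all start together, and the quickest could be visible long before the rest. An overnight wait would hide that stage. My sheet would then contain old and new Crumbs in every cell, and I might spend weeks building clone stocks to recover a separation that I had simply waited through.

So I will go much shorter. In the wing disc, hh-GAL4 released from Gal80ts for only two hours gives tagged Notch in isolated cells, still in perinuclear endoplasmic reticulum puncta. Whether follicle cells and Crumbs behave that way is only a suspicion until I look.

I will give two hours at 29 °C, fix some ovaries at once, and take high-magnification stacks through the full epithelium, with calnexin as a marker and unshifted flies for background. If nothing appears I will lengthen the pulse, and if positive cells touch I will shorten it. Once they are separate, I will chase at 18 °C, sampling first at one, two and four hours.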